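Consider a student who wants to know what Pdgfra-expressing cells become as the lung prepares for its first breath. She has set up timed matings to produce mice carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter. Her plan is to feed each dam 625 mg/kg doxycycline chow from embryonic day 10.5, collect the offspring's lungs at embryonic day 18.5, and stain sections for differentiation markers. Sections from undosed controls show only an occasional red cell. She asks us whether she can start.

Before answering, trace the drug's path from the food hopper to the cell. Feeding the mother can fall short when labeling has to begin after birth. Newborns do not eat chow, and milk probably carries too little doxycycline. In that setting, you inject each pup intraperitoneally with 100 mg/kg on the day of birth and then keep the mother on the medicated diet.

Now look at our student's dates. Her whole experiment takes place during pregnancy. The drug travels from maternal blood across the placenta, and chow works well by that route. She should start exactly as planned.

At collection, she should count the fraction of PDGFRα-positive cells that are red, which tells her the labeling efficiency. She should then count the fraction of red cells carrying each differentiation marker, which tells her their fate. She may find a few labeled endothelial cells, because embryonic induction captures additional lineages. Finally, she should describe the traced population as cells that expressed the driver during those eight days, together with their descendants.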